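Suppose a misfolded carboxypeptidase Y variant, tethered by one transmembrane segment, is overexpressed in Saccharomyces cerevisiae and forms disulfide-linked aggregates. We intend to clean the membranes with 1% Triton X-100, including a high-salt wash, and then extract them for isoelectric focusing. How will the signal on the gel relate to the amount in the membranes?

Only dissolved protein reaches the gel, so:

Target available = starting target − wash losses − target in the final pellet.

Those Triton washes make the last term large, because they convert the aggregates into bigger ones that withstand reducing focusing buffer. The signal then understates the starting amount. Without washing, the loss term disappears and the pellet term becomes small, since the original aggregates dissolve nearly in full. The preparation follows from this: omit the washes and extract the membranes directly with 7 M urea, 2 M thiourea, 2% CHAPS and the indispensable 75 mM DTT.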